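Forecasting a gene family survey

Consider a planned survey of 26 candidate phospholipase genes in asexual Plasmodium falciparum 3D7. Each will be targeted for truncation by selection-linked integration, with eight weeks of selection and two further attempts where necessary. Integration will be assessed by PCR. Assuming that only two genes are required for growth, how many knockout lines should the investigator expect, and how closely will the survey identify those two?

Expect about twenty lines and about six genes that yield none. In this family and strain, the technique fails for very roughly a sixth of dispensable genes, even after repeated long selections. The 24 dispensable genes thus supply around four failures, outnumbering the two essential ones. Equating failure with essentiality would roughly triple the count.

The successes can be interpreted directly. Growth establishes dispensability when the truncation precedes the functional region and no wild-type locus remains.

The failures are entered as "undetermined (no integrants recovered)" and form the shortlist for further work. Search first for existing verified knockouts, keeping knockdowns and transposon predictions as separate evidence. For the remainder, remove the functional region conditionally. In a line stably expressing DiCre, give synchronous rings 100 nM rapamycin for 3 hours, alongside a DMSO control. Verify excision by PCR, check protein loss where detectable, and measure growth over four cycles.

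Classify a verified knockout that keeps growing as dispensable under those culture conditions. Reserve "essential" for genes whose verified inactivation stops proliferation, ideally in independent clones.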